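An extract that provokes no more inflammation than its artificial saliva blank is easily read as harmless. Yet the saliva alone can make sheets of oral cells release large amounts of the inflammatory signal IL-8, for unknown reasons, and this background can conceal the extract's effect.

Microscopists likewise divide a protein's signal by that of fluorescent dextran to measure enrichment at the division spindle of worm embryos. Dextran itself gathers there, also unexplained, so the ratio can erase real enrichment. In both cases, the reference has already moved in the direction being tested.

**Worked case**

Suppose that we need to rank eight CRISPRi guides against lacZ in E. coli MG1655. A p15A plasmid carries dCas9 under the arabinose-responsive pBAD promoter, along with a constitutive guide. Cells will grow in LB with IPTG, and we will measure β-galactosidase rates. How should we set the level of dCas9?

Any inducer will also enter the no-guide reference, and, like saliva or dextran, could imitate the effect sought. Arabinose does so with another carbon-utilization gene, gusA: the customary 0.2% depresses activity, probably by catabolite repression. Since lacZ is catabolite-sensitive, we should suspect a lowered ceiling, under which strong and middling guides would look alike.

Begin with no arabinose. In BL21(DE3), leak from such a plasmid supports about 100-fold gusA knockdown, although a new strain and target need their own pilot. Test a few guides against the non-template strand within about 500 bases of the start codon, beside no-guide cultures with and without IPTG. If good guides pull activity toward the IPTG-free level, rank all eight that way. Only if all are weak should arabinose be titrated up from very low doses, keeping to those that preserve no-guide activity.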